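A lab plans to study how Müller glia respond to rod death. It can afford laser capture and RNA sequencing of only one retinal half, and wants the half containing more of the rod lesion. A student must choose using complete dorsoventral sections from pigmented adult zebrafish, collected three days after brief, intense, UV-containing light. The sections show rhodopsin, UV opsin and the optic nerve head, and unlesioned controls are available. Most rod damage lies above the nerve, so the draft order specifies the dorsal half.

**1. Does damage above the nerve justify ordering the dorsal half?**

No. The zebrafish nerve head lies within the ventral half. Diffuse light damages rods in a narrow horizontal band that can be dorsal to the nerve yet mostly ventral to the true middle. A technician collecting the dorsal half could therefore miss most of the glia beneath dying rods. Dividing by the length of each side would not help, because the damage would still be assigned to the wrong side.

**2. How should the student make the choice?**

Trace the whole retinal arc from the ventral to the dorsal margin, call its length L, and divide it at L/2. Note the nerve only for reference. Mark the ventral and dorsal lesion borders, a and b, as distances along the trace, using a fixed threshold such as at least 50% less rhodopsin signal than at matching control positions.

Ventral extent is max(0, min(b, L/2) − a), and dorsal extent is max(0, b − max(a, L/2)). Express each as a percentage of L/2. Repeat at matched anterior, central and posterior levels if available, compare within each fish, and choose the half with consistently greater rod extent. Score UV cones separately, since their lesion may lean the other way.

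**3. What should be checked before the money is spent?**

Plot the borders, midpoint and nerve on one axis to see how much damage lies between the landmarks. Shift the midpoint by the tracing error and recalculate. If the preferred half changes, these sections do not support choosing either. If severity matters too, count rods at defined distances from the midpoint, because extent does not give the fraction lost.

The ventral half may well win, but the pattern can vary with lamp, exposure and pigmentation, so the lab's own measurements must decide. The collection instructions should specify the same midpoint.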